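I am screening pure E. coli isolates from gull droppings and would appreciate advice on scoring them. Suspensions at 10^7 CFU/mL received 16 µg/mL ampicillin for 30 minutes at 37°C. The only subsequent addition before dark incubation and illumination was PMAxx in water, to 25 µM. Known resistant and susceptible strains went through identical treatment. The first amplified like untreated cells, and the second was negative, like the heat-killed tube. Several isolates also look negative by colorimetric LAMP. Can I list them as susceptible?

Yes, you can list them as presumptively susceptible. Lost signal after ampicillin becomes suspect when Gram-negative enhancer accompanies the dye, because resistant cells can then go dark while ordinary live and dead controls look fine. You added only PMAxx in water, so that cause is absent. Your resistant strain also kept its signal through the actual drug exposure.

Go ahead with normal scoring. Subtract the blank from each absorbance and divide by the blank-subtracted no-template absorbance. Convert the no-template replicates in the same way, and place the cutoff at their mean plus two standard deviations. Isolates above it are presumptively resistant, and those at or below it are presumptively susceptible. There is no reason to repeat this plate or change the staining.

Continue putting both reference strains through ampicillin in each batch, and withhold calls whenever either fails. As with any rapid screen that has limited validation, compare your calls with broth microdilution before treating them as definitive.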